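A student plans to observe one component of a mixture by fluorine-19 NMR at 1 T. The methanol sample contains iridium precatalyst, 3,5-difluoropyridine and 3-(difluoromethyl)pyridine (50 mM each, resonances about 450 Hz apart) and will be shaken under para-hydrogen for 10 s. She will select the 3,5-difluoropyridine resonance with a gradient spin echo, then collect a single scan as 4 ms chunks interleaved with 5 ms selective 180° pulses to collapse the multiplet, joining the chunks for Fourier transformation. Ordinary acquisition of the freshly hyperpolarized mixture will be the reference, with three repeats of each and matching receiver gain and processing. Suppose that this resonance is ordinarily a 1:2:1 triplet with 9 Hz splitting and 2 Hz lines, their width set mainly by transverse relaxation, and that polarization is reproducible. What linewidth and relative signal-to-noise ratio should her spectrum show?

Let's follow the magnetization. Collapsing a 1:2:1 triplet puts all its area into one line, so at unchanged width we would double the height of the central peak.

The selection echo costs us only a few percent, since a 2 Hz line means a T2 of about 160 ms. The neighbour, 450 Hz away, should be adequately excluded by a suitable 5 ms pulse.

Next we record for 4 ms and pulse for 5 ms. The pulses refocus the proton couplings, but relaxation continues, and joining the chunks removes that time from our axis. Every 4 ms of data therefore contains about 9 ms of decay. Would that matter? If the width came mainly from field inhomogeneity, refocusing could compensate, but here it comes from irreversible relaxation. Our apparent T2 falls to about 70 ms, and the width becomes 2 × 9/4, or 4.5 Hz. Time spent along the longitudinal axis during pulses may soften this slightly, while pulse imperfections add broadening.

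Finally we transform. The area is preserved, but spread over a line 2.25 times wider. With equal recorded duration, bandwidth and processing, the noise is unchanged, so relative signal-to-noise is 2/2.25, or about 0.9. Hyperpolarization benefits both spectra equally.

She should expect a singlet roughly 4.5 Hz wide, with roughly 0.8–0.9 times the signal-to-noise of the reference's central line, so the twofold gain is lost. Longer chunks would help: 20 ms would ideally give about 2.5 Hz and a 1.6-fold gain, at the cost of larger chunking sidebands.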